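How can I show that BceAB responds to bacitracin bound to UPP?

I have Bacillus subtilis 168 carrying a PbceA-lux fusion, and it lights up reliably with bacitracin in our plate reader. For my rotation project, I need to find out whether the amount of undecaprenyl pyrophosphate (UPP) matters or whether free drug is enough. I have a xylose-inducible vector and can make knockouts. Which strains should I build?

The natural first move is to put the UPP phosphatase bcrC in your vector and look for less light. However, that can cost you half the signal for nonspecific reasons while growth and colony counts look fine.

Build a bcrC knockout so that UPP accumulates. At low occupancy, complex is roughly [drug][UPP]/Kd, so extra UPP should reduce the dose needed.

Titrate parent and knockout from zero drug toward the plateau, staying subinhibitory, and read luminescence per OD at about 30 minutes. Inspect raw plateaus, then rescale each strain from 0 to 100. Fit y = 100/(1 + (EC50/dose)^h), where EC50 is the half-maximal dose and h the slope. Test shared against separate EC50 values with an extra sum-of-squares F test.

Above all, repeat this with mersacidin, which binds lipid II, and with nisin on a PsdAB reporter. A bacitracin-only shift with unchanged shape supports UPP dependence, though it does not prove binding.

Not every lab gets a clean answer, so check yours by complementing the knockout and expressing bceAB from an independent promoter.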